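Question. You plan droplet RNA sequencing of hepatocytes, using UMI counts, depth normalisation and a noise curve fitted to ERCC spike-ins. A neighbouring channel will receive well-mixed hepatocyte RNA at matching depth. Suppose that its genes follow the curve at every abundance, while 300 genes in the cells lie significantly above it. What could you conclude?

Model answer. PCR duplication is the obvious concern, but UMIs collapse the duplicates.

More interesting is that synthetic molecules set the standard for natural ones. Such a transfer misleads when the classes differ in the property transferred. Spike-ins can be much noisier than endogenous genes, concealing real variation and calling for a calculated Poisson baseline without them. Findings vary between laboratories, so the match has to be checked locally.

The neighbouring channel is that check. Its droplets sample one solution, so their genes show only technical noise, and an inflated curve would pass above them. Since they follow it, keep the spike-in curve. Report the 300 genes as varying more among cells than the measurement of free RNA can explain.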